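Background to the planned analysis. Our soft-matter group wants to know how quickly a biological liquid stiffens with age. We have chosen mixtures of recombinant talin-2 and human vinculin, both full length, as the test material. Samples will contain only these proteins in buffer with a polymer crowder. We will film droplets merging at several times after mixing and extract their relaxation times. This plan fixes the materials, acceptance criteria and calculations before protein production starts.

1. Specify the vinculin. We will express human vinculin with five substitutions, N773A, E775A, K944Q, R945Q and K1061Q, and a C-terminal SNAP–His tag. This choice decides whether there is anything to film. Talin-2 is autoinhibited, and vinculin can condense it unaided only when both of its own head–tail contacts are disrupted. The standard N773A/E775A mutant retains one contact and is expected to give essentially no droplets. D1 alone also fails, probably because it cannot join talin dimers. The five changes suffice, though they may not be the minimum.

2. Specify the talin. We will retain the dimerisation domain of talin-2. Talin-1 would give smaller droplets.

3. Assemble samples. Premixed stocks will be diluted into 10 mM imidazole (pH 7.5), 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), with an oxygen scavenger. Salt carried in with the proteins will be calculated and held constant.

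4. Fix the concentration. We will begin with equimolar mixtures from 1 to 6 µM and choose by total droplet volume after one hour at room temperature, extending the range if necessary.

5. Validate the material. We require spherical droplets that fuse and recover after photobleaching. Wild-type vinculin and an A50I version of the fivefold mutant should yield none, and talin lacking its dimerisation domain should condense poorly. If the main mixture fails, we will verify the vinculin before altering the crowder.

6. Fit the movies. Each merging pair's aspect ratio will be fitted to A(t) = 1 + (A0 − 1)exp(−t/τ). Dividing τ by the final radius estimates viscosity over surface tension, up to a numerical factor. We will compare this quantity across ages using independent preparations.

7. State the scope. Conclusions will apply to this mutant under low-salt, crowded conditions. The construct requirement may differ in other buffers or in cells.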